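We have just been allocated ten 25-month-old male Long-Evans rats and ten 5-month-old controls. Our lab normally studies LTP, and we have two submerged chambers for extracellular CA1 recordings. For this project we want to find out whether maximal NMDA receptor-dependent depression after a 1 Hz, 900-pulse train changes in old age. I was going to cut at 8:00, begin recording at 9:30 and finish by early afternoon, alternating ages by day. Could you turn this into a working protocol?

The biggest change is to induce LTD between 13:00 and 15:00. Expect almost none within three hours of cutting. It then emerges sooner in adults than in old rats, so late-morning recordings could suggest an impairment that is mostly gone by afternoon. Alternating days will not remove that difference in pace.

Use your first animals to locate the plateau. Stimulate separate slices from three until about eight hours after dissection, and chart the depression over time by age. Adopt a window only once neither curve is still climbing. The suggested 5–7 hours derives from one laboratory's fairly small samples, and changes in temperature, calcium or stimulation may shift it.

Then run each day like this.

- At 8:00, dissect and note the exact time as zero.
- Until at least 13:00, keep slices at 28–30°C in carbogen-bubbled medium containing NaCl 124, KCl 3.5, CaCl₂ 2.5, MgSO₄ 1.5, NaHCO₃ 26.2, NaH₂PO₄ 1.2 and glucose 11, all in mM. Check your LTP recipe, because you need calcium/magnesium above 1.5. With equal amounts, expect roughly half the LTD, arriving hours later.
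- At 13:00, submerge one slice per chamber in that medium at 25–28°C. Wait 10 minutes or more, collect at least 10 minutes of baseline, and start the train around 13:20.
- At about 14:20, load a second pair and stimulate by 15:00. Use the same slots for both ages, giving four slices daily.

Score each slice as percentage LTD = 100 × (1 − late slope / baseline slope), taking the late slope 30–40 minutes after stimulation ends. Nest slices within animals and include an age-by-time term.

Reserve some afternoon slices to verify that 80 µM D-APV abolishes the effect. Should the pilot reveal an early aged deficit, probe weak co-agonist activation with 100 µM D-serine in other slices. Routine use could inflate aged LTD beyond adult values.

If your paper discusses aging more broadly, also give the 3–5 hour results on their own. Late recordings might obscure a deficit present in life.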